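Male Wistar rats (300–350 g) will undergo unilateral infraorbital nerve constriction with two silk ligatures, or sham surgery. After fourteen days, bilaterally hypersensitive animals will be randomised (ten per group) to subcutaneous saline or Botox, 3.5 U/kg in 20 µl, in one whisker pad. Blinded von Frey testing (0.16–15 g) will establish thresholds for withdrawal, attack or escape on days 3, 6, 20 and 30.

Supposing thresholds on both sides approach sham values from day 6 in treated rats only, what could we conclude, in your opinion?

Randomising animals after hypersensitivity is established makes this a test of reversal, and the saline group accounts for both the injection and spontaneous recovery. Blinded testing and the sham reference strengthen the comparison.

Because the endpoint is a movement and Botox blocks neuromuscular transmission, it is reasonable to ask whether treated rats might simply be too weak to respond. That would require enough toxin to leave the face and disable the neck, trunk and limb muscles used for withdrawal, attack and escape. Each rat receives only about 1.1–1.2 U, in a small volume, and most of its action will be local. Generalised weakness in rats takes substantially higher doses. Whisking may weaken on the injected side, but a rat does not need those muscles to pull its head away or bite a filament, and local paralysis would not raise thresholds on the opposite side. Motor impairment is therefore not a credible explanation.

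An onset between days 3 and 6 fits the toxin's gradual action, and persistence to day 30 fits its long-lasting cleavage of SNAP-25. Improvement on the uninjected side suggests reduced central sensitisation, although behaviour alone cannot distinguish transport of toxin into the brainstem from reduced peripheral input.

We could conclude that a single unilateral injection of Botox largely reverses bilateral mechanical allodynia in this model in male rats, with relief evident by day 6 and lasting to at least day 30.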